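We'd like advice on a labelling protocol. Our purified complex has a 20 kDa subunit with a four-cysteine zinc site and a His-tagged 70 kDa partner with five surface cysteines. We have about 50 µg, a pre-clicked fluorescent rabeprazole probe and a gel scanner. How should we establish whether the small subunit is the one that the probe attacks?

You will be locating a reporter that can come loose, beside something able to catch it. In that arrangement the catcher gets counted as a target. PET researchers meet this when dying cells shed a radioactive metal that lodges in bone, suggesting that the cells went there. They give a metal-binding drug from the outset, since deposited label is hard to retrieve.

Your probe is held by an exchangeable disulfide, and those five cysteines can take it. Unchecked, they would brighten the 70 kDa band at the small subunit's expense, possibly reversing your assignment.

You too must act in advance, but by disabling the recipient. N-ethylmaleimide caps free thiols while mostly sparing zinc ligands, which remain able to bind probe. Dilute the complex to 0.2 mg/mL without reductants or chelators. Give 10 µL an equal volume of fresh 40 mM N-ethylmaleimide for ten minutes, then add 10 µL of 3 µM probe directly. Label for just 2.5 minutes before adding non-reducing sample buffer.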